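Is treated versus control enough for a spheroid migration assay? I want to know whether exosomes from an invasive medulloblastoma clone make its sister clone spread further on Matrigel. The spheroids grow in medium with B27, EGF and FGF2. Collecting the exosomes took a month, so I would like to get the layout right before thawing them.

Add two groups in which you suppress the recipients' secretion with GW4869, giving one donor exosomes and the other plain liposomes. Otherwise, their own exosomes and those growth factors may mask real activity. Try 10–20 µM, confirming lower vesicle release per cell and intact viability throughout. Keep the drug present, and match DMSO in your original pair. Add exosomes at 10 µg/mL protein initially and every 48 hours, then compare the inhibited groups' areas, normalised to time zero. Recovery shows support for migration under reduced secretion only. Evidence across models is thin, so repeat it independently.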